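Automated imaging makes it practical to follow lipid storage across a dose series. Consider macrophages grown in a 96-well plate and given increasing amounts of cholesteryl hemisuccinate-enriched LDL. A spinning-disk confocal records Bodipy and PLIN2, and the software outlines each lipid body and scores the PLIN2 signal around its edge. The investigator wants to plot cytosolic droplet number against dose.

A PLIN2 rim cannot establish droplet identity under this loading, because it can also surround endolysosomal lipid. Automation would repeat that mistake in every well. Add a LAMP-2 channel and examine intensity profiles across the rimmed objects in single slices. Peaks flanking the Bodipy core identify an endolysosome, regardless of PLIN2. Set the threshold so that droplets in acetylated LDL wells remain negative, and count only PLIN2-positive objects without a LAMP-2 ring. Findings differ between laboratories, so verify the overlap on a pilot plate before processing the series.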